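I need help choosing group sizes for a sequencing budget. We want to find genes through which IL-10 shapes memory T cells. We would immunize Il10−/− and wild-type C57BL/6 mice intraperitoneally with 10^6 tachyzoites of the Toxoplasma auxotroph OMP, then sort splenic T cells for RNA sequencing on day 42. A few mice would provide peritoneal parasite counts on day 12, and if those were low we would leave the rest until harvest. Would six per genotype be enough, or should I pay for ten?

Neither number will deliver that comparison, because this dose of OMP kills mice lacking IL-10. They die despite low free peritoneal parasite counts on day 12, so your checkpoint would reassure you wrongly. The deaths depend on the parasite protein GRA24 and are probably inflammatory. Adding animals will not help, as any survivors would be a selected group with unrepresentative transcriptomes.

A memory experiment first needs an immunization that these mice survive.

1. Choose a lower dose or another established auxotroph as a candidate. Failure to grow without uracil does not qualify it as safe in this host.

2. Give it intraperitoneally to about four Il10−/− mice and four wild-type controls of the age you intend to use. Record baseline weights and bowel signs, since these knockouts can develop colitis on their own.

3. Agree humane endpoints beforehand and check the mice daily. Watch beyond day 21, and in your case continue to day 42, when you can also see whether there are enough memory cells to sort.

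4. Count peritoneal parasites in any mouse that sickens. If your interpretation assumes that the inoculum does not replicate, add a separate group for counts on day 12.

5. Wash recovered parasites and place them on fibroblasts for three days with and without 300 µM uracil.

Hold the sequencing order until this is done. If the parasites grow without uracil, replace the stock. If they remain auxotrophic but mice sicken or counts rise, change the strain or dose and run another pilot. If the knockouts stay well without rising counts and yield enough cells, adopt that regimen for both genotypes and size the groups from the expression differences you need to detect.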